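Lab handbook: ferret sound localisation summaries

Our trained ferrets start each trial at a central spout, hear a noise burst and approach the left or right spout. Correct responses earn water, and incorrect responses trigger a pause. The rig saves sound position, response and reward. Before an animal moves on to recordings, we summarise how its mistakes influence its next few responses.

1. Plot error weights by lag and repetition against consecutive errors. Flat positive weights and climbing repetition suggest disengaged runs.
2. Fit a hidden Markov choice model with stimulus and bias inputs, choosing among one to four states on held-out sessions. Pooling states can make switching look like repeating.
3. Base the summary on trials with engagement probability above 0.8, since these reflect listening. Keep the original lags so histories stay true.
4. Rerun everything on simulated ferrets with states but no history effects, because selection alone can produce switching, and reversal is not established for this task.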